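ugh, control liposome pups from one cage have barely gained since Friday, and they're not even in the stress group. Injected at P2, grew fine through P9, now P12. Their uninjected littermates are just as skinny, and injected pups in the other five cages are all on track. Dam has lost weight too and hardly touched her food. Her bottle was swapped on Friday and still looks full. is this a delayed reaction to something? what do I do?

It sounds like the bottle isn't delivering water. A thirsty dam stops eating and makes less milk, which explains the whole litter. A delayed reaction wouldn't affect uninjected littermates. Treat this as urgent:

1. Replace the bottle now and check that the new one flows and she can reach it. Tap the old sipper to test for an airlock or stuck ball. If she drinks eagerly, that all but confirms it.
2. Put hydration gel and moistened chow on the cage floor.
3. Call the vet now, as she and the pups may need warmed subcutaneous fluids. Keep half the cage on low heat, and don't syringe water into the pups' mouths, since they aspirate easily.
4. Recheck in a few hours and weigh everyone daily. She should improve within a day, and the pups should start gaining within two.

If the old bottle works or she doesn't pick up, have the vet check her teeth and look for mastitis or other illness. The pups are too young to wean, so foster them to a dam with a similar-aged litter if her milk doesn't return.

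Check the other bottles changed on Friday too. Log the episode and plan to exclude the whole litter, since days of underfeeding are an early life stressor even if their weights catch up.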